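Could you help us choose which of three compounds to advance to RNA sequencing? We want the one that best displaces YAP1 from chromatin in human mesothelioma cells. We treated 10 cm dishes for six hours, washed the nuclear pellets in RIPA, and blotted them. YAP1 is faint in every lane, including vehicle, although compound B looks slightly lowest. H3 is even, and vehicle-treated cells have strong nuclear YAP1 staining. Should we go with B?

Hold off on choosing. RIPA can remove YAP1 from chromatin without disturbing H3, so your washes may have erased the differences you want to rank. Repeat the treatments and, above all, crosslink before breaking the cells.

1. Wash away the amine-containing medium. Cover each dish with 6 mL of 1 mM dithiobis(succinimidyl propionate), or DSP, freshly diluted from DMSO into PBS. Leave for 30 minutes at room temperature.
2. Stop the reaction with 180 µL of 1 M Tris pH 8.0 for 15 minutes, followed by three PBS rinses.
3. Extract with 400 µL of reductant-free buffer: 6 M guanidine hydrochloride, 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS, RNase and protease inhibitors.
4. Pellet for 10 minutes at 15,000 × g and 4°C. Remove guanidine with five 400 µL PBS rinses, resuspend in PBS, and spin for 2 minutes at 10,000 × g.
5. Because insolubility does not establish binding, sonicate briefly in 100 µL of the buffer without guanidine, then add micrococcal nuclease and 2 mM CaCl₂ for 30 minutes at 37°C. Choose the enzyme dose by DNA release on a gel. Spin for 30 minutes at 20,000 × g.
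6. Add LDS buffer with DTT to both fractions, sonicate briefly, and cleave the crosslinks at 70°C for 10 minutes.

Load equal cell equivalents. Only about half the YAP1 should be released, and the rest is unexplained. Histones remain insoluble, so check H3 in the corresponding pellets.

Experience differs among labs and the evidence is largely qualitative. Include vehicle without DSP to gauge your own washout, make sure actin is depleted, and advance a compound only on a clear, repeatable drop in released YAP1.

To learn whether it also moves YAP1 into the cytoplasm, ordinary fractionation is appropriate. Compare both assays with matched immunofluorescence, remembering that displaced YAP1 could remain nuclear.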